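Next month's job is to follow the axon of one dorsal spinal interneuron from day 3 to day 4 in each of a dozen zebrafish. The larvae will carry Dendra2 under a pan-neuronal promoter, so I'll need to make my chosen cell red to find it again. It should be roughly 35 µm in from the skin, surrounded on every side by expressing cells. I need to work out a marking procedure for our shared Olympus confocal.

I should try primed conversion, with blue and red light applied at once, and check it against 405 nm in a spare larva. The standard 405 nm exposure can mark cells shallower and deeper than my interneuron, so tomorrow's longest red axon might belong to a neighbor. Blue plus red can label one spinal neuron with negligible signal around it, and on an FV1200 it needs no beam-separating filter.

The lens and mounting come first. I'll book the 60x NA 1.30 silicone objective and lay the larva with my cell as close to the coverslip as possible. With that lens, the converted zone 20 µm into gel is around 4 µm thick at half maximum, about a third of the 405 nm thickness. At 50 µm it is around 8 µm. Conversion extends somewhat past those bounds, and I can't assume that a fish behaves like gel.

For the light, I'll use a meter at the sample to set 473 nm to 2–4 microwatts and 635 nm to 1–2 milliwatts. Both must be on simultaneously, since blue primes the protein and red converts it. I'll place a circle 4–5 µm wide on the soma and scan at 2 µs per pixel for several seconds to a minute.

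For the check, I'll pick several cells about 35 µm deep for each method and adjust exposure until all are equally red without saturating. Otherwise I might just be comparing a heavy dose with a light one. I'll take stacks and view them from the side, because the focal plane alone would hide the cells I'm worried about.

Clean neighbors with both methods will mean that I stay with 405 nm. Red neighbors with both will send me to shallower interneurons before I think about a filter. Clean neighbors with only blue and red will mean that I mark all twelve fish by primed conversion.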